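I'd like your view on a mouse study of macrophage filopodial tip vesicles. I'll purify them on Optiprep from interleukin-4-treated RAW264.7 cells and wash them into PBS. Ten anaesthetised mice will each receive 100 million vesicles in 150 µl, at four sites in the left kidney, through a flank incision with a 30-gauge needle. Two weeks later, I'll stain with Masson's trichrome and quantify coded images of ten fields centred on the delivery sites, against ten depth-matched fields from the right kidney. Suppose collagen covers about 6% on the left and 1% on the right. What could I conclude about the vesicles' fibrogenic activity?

Let's write down what each kidney receives. The left gets vesicles, surgical exposure, four needle tracks and 150 µl of fluid, while the right gets none of these directly. We then centre our left-sided images on the punctures. Coding the images and matching their depth cannot separate the vesicles from the rest of that treatment.

Could the procedure alone be enough? A mouse kidney has a volume of roughly 150 to 200 µl, so we are injecting nearly its own volume into tissue enclosed by a capsule. Each site gets about 38 µl, equivalent to a sphere around 4 mm across. Much will leak out, but we should expect torn tubules, bleeding and local pressure ischaemia. Such injuries heal with collagen, which trichrome will readily show at two weeks.

Now let's size that against five percentage points. A 30-gauge needle is about 0.3 mm wide, and a typical 20× field is roughly 0.6 mm across. A collagen band just 30 µm wide crossing that field would occupy about 5% of it. Because we deliberately photograph the injured sites, ordinary needle and injection scarring could supply the entire difference, even if the vesicles were inert.

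So from 6% versus 1%, we could conclude that the injection procedure with vesicles produces local fibrosis, but we could not attribute any of it to the vesicles. PBS alone would probably also give a clear left-sided excess. We need separate mice receiving the same surgery, punctures and volume, ideally of a vesicle-free mock preparation taken through the same gradient and washes. We should also reduce the volume to a few microlitres per site, mark the sites in both groups, and score the tracks and surrounding tissue separately. Only collagen above that injected control would support fibrogenic activity.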